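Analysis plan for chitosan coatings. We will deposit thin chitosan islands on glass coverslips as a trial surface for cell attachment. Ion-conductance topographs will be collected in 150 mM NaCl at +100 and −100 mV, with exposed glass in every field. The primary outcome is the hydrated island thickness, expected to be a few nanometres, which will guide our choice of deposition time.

These topographs arise from a pipette hovering at a gap that is widest near zero surface charge and narrows for either sign. Chitosan and glass differ in charge, so averaging polarities cannot be relied on to remove their unequal gaps. We will therefore take thickness from atomic force microscopy in the same solution at about 100 pN. The difference h(−100) − h(+100) will be reported separately as a roughly linear index of charge contrast. That relationship rests on a few lipids, so we will check it against known surfaces before quoting charge densities.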